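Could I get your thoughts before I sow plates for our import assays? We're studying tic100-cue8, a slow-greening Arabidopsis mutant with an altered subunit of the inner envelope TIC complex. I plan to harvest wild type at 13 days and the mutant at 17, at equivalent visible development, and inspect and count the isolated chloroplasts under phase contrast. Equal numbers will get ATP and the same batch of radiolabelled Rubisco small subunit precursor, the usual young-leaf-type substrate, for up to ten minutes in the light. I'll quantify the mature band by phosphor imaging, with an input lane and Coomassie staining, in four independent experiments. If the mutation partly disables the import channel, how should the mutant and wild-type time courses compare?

I start by asking what differs between the two tubes apart from TIC100. The precursor batch, ATP and light are shared, and the mature band has the same labelling in both, so those factors cancel. Age is less obvious, because the small subunit precursor imports best into young chloroplasts and the mutant plants are four days older.

However, the mutant develops slowly, so harvesting on the same day would introduce a larger mismatch in stage. To mimic a substantial defect, its chloroplasts would have to be physiologically much older than those of the wild type despite equivalent visible development. Both are young seedlings, and a slow-greening mutant's plastids are more likely to remain slightly juvenile, which would, if anything, favour this substrate. I don't think age changes the prediction.

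Next I wonder whether equal numbers mean comparable organelles. Mutant chloroplasts could be smaller or more fragile, giving less working envelope per tube. Halving import through size alone would take roughly a 30% reduction in diameter, and doing so through breakage would take half as many intact organelles. Either should be apparent under phase contrast, provided you count the bright, intact ones. Counting is also a better basis than chlorophyll for a pale mutant. I would use Coomassie as a recovery check without dividing by the Rubisco band, since that may itself be reduced by poor import.

I therefore expect the mature band to accumulate in both, but more slowly in the mutant, with a shallower initial slope and less product at each sampled time. It should be the same size, since precursor that gets through is still processed normally. Compare the early, approximately linear portions as a percentage of input, because the gap may narrow if wild type levels off by ten minutes. I would sow the plates as you have planned.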